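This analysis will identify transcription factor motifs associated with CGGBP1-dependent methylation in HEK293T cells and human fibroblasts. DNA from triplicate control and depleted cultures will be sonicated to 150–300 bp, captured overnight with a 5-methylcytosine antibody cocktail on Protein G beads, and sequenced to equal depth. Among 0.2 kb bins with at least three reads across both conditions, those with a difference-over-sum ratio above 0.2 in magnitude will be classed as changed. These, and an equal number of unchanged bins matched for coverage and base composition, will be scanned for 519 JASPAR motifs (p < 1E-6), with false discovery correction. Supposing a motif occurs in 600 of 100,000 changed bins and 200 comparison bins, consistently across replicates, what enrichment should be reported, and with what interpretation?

Let's start with the counts. We have the motif in 0.6% of changed bins and 0.2% of comparison bins, a ratio of three. Treating bins as independent gives a 95% interval of roughly 2.6 to 3.5, and the result easily survives correction for 519 motifs.

Could the antibody have selected the motif? We are capturing purified DNA, so no bound factors remain to shield it. Any sequence preference applies to both control and depleted samples and largely cancels in their ratio. It could still affect coverage, and hence how often a bin crosses the threshold by chance, but we have matched coverage and base composition. A residual preference is very unlikely to produce a threefold difference.

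We should also consider the lenient threshold, since two reads against one already counts as changed. Many changed bins will be noise. With matched coverage, though, those bins should carry the motif at about the background rate, pulling the enrichment towards one. They would not create an excess that recurs across replicates.

So we report a threefold enrichment, 0.6% against 0.2%, and interpret the motif as associated with regions whose methylation signal responds to CGGBP1 depletion, in the cell type where we observed it. It marks a small minority of changed bins, about 400 more than expected. The factor is a candidate for follow-up, although the association alone does not show that it binds there or causes the change, since a motif can also mark a responsive sequence family such as a repeat.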